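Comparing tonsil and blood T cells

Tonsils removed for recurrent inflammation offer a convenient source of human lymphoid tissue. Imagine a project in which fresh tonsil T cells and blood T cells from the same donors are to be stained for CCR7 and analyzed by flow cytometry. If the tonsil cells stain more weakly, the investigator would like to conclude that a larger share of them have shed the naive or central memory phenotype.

Tonsil T cells come straight from a tissue that makes CCL19, whereas blood cells encounter much less of it. In inflamed mouse lymph nodes given extra CCL19, this ligand masks CCR7 and lowers antibody staining, and brief acid treatment largely reverses the loss. For human cells and their antibody clones, regard masking as possible but unproven. Laboratories also differ in their results, so test the samples at hand before assigning phenotypes.

Divide both tonsil and blood preparations. Treat one portion with 0.2 M acetic acid containing NaCl, taking the salt concentration from an established stripping protocol (the method's stated 0.5 mM departs from the conventional 0.5 M). A reasonable first attempt is 15–60 seconds on ice, shortened if blood cells lose signal. Mock-wash the other portion at neutral pH. Return both to neutral buffer, block Fc receptors for 10 minutes at room temperature, and stain for CD4, CD8 and CCR7 with isotype controls.

Masking will appear as tonsil staining that climbs toward blood values only after acid. Report both conditions, and count only the gap remaining after stripping as evidence of a different phenotype.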